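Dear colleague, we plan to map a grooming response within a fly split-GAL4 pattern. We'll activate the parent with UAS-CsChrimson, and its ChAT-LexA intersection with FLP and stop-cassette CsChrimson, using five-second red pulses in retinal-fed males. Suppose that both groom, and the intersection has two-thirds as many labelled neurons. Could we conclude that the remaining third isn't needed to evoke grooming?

Dear colleague, your inference treats a separately engineered group as the original with some members removed. Yet changing how a group is selected can add members as well, even while its size falls. In your flies, more than a third of the parent might be missing, and newly included neurons might be driving the grooming.

Flip-out intersections seem able to reach many cells outside the counted parent, although the reason is unresolved. A lower count therefore establishes neither "two-thirds of the pattern" nor a "remaining third". Compare cell positions and projections between genotypes, and check for leak in controls lacking FLP or one hemidriver. Unless nesting is verified, give the counts separately, name each population after its drivers, and state that outside cells could contribute to the behaviour.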